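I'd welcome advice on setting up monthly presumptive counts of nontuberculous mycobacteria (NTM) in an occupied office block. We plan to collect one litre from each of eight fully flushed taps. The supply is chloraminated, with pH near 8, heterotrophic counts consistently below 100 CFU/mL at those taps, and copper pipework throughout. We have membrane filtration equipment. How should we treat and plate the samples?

Any presumptive count credits all growth to one group, so it runs high if enough outsiders get through. Yeast microscopists meet this when a stain for trimmed DNA ends also lights up unexplained protein clumps, padding the total brightness.

With NTM, the padding comes from bacteria that outlast decontamination, and it takes an abundant background for them to dominate. Stagnant first draws carrying thousands of heterotrophs per millilitre can yield under 10% confirmed NTM, however strong their qPCR signal.

Your flushed taps carry fewer than 100. In treated water that clean, the ordinary method works, with typically three quarters or more of isolates confirmed. Use 0.04% cetylpyridinium chloride for 30 minutes, plate on antibiotic-free Middlebrook agar at volumes giving 1–300 colonies, and report presumptive CFU/L.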